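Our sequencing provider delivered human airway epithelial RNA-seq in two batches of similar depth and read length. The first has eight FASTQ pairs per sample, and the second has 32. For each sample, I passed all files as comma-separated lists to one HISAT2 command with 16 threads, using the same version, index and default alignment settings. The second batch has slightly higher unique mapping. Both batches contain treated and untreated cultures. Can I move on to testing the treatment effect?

Yes, you can use these alignments. The number of pieces matters when each goes to an independent HISAT2 process and the outputs are merged. Each process then learns only its own splice sites and apparently misses some alternative placements, so a few multimapped reads are reported as unique. Your files all entered one process per sample, whose threads share learned junctions. The number of delivered files therefore gives you no reason to realign or to run a split-versus-unsplit comparison.

Proceed with the ordinary analysis.

1. Confirm that each alignment log accounts for all the read pairs delivered for that sample, and that the two mate lists were in matching order.
2. Review base quality, adapter content, ribosomal RNA fraction, insert size and gene body coverage by batch. Read the difference in unique mapping as you normally would, as a likely property of the libraries or sequencing. A little less ribosomal RNA, for example, could explain it.
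3. Verify library strandedness, then count uniquely mapped fragments per gene with one annotation and consistent counting rules.
4. Remove genes with too few counts to test, and normalize for library size and composition using DESeq2 or edgeR.
5. Plot principal components from transformed counts, labeling samples by batch and treatment. Follow up any outliers or apparent label swaps before testing.
6. Fit the raw counts with a model containing batch and treatment. Because both conditions occur in both batches, the model can separate their effects. If cultures are paired by donor, account for that pairing, noting that a donor term already absorbs batch when each donor belongs to only one batch.
7. Report fold changes with false discovery rate adjusted p-values, and inspect the leading genes to see whether they respond in the same direction in each batch.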